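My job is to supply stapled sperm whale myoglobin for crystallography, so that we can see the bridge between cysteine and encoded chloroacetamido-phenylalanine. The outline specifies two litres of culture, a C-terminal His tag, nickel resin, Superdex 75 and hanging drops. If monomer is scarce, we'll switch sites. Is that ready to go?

The yield of one species is serving as a verdict on the design, although the molecule can react on its way through the columns. Material lost to side reactions during processing looks just like material that could never form properly, and polishing won't recover it.

Here, tagging and nickel purification can turn part of the myoglobin into dimers and oligomers, even with a well-placed staple. The cause is unknown. Superdex would remove them, but I might be left short of monomer and abandon a site worth crystallising.

I'll express it tag-free instead, with TAA ahead of the histidines. Capture will be on SP Sepharose in 20 mM potassium phosphate, pH 6.0, with a gradient from 10 to 500 mM NaCl. After an overnight incubation near pH 8.5 to promote closure, I'll run Superdex 75 in 50 mM potassium phosphate, pH 7.0, and judge the site from that peak.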